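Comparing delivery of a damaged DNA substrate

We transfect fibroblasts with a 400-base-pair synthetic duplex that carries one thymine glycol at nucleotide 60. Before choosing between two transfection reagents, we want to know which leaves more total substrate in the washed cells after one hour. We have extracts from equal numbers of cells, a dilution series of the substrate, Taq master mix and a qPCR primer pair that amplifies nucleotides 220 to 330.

Use ordinary standard-curve qPCR with the existing primers.

1. Check where the amplicon lies. Special primer placement matters when the signal must distinguish repaired from unrepaired molecules, because Taq sometimes copies through thymine glycol. That job calls for a primer that covers the lesion and ends one base past it. Here, the lesion is 160 nucleotides outside the amplicon, so both forms count equally, as they should for a total.
2. Run the dilution series beside the extracts. Fit Ct = m × log10(copies) + c, and look for a slope near −3.3, which indicates doubling in each cycle.
3. Include water and an extract of untransfected cells. These reveal contamination and amplification of cellular DNA.
4. Test a tenfold dilution of each extract. It should appear about 3.3 cycles later, and a much smaller shift suggests inhibition.
5. Calculate copies = 10^((Ct − c)/m), adjust for dilution, and compare reagents across replicate transfections. Report the result as cell-associated substrate, because washing may leave some DNA on the cell surface.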